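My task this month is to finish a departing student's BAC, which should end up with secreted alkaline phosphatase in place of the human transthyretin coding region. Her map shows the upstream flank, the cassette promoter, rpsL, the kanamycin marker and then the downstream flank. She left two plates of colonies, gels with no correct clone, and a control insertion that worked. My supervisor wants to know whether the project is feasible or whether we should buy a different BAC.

A quick verdict would wrongly blame the BAC. Her cassette follows transthyretin's direction, which at this locus can leave no stable intermediate in E. coli, even though the cassette has its own promoter and comes out later. It needs to face the other way. I will keep her homology arms, swap the primers' cassette-binding segments, and check both junctions, the digest and streptomycin sensitivity after retransformation and regrowth. The reporter will still face forward. This precedent covers just one locus, so for an untested gene I would try both directions.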